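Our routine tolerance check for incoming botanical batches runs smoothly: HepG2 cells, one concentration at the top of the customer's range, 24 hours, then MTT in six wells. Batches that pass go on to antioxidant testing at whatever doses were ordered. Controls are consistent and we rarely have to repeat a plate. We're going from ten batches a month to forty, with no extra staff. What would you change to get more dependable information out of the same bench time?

I'd spread the same six wells over three concentrations in duplicate: the top dose, the lowest ordered dose and one in between, using the actual ordered doses wherever possible. A pass at the top doesn't guarantee the doses below. Some ethanolic extracts damage cells more when diluted, possibly because harmful constituents precipitate at high doses. This is less of a concern for fully soluble extracts. Your controls are consistent, so six identical wells add little.

Next, guard against false passes. Antioxidant extracts often reduce MTT themselves, making damaged cells look healthy. Remove the extract and rinse before adding MTT, include one cell-free well per batch at the top dose, and look briefly for precipitate and rounded cells beforehand. If interference is common, switch to an ATP assay after checking it against your current method. It costs more but takes about 15 minutes.

For throughput, run ten batches on one fixed day each week, using a dilution plate, a multichannel pipette and a spreadsheet template. Two plates will hold them in the inner wells, with vehicle and a known toxic control on each.

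Set the rules in advance, for example passing batches at 80 to 120% of vehicle at every dose, with duplicates within 15 percentage points. Reserve a full dilution series for failures, precipitation or reversed dose responses. Include every ordered dose in it, add LDH release to catch membrane damage that MTT can miss, and accept only doses below the first failure. If the antioxidant test uses cells, match its serum level, since serum can mask toxicity.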